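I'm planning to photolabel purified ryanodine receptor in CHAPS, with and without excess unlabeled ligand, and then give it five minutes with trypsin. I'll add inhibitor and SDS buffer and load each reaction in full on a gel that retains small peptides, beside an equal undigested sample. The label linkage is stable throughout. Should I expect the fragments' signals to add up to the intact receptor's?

Many would fear that trypsin will keep cutting during sample preparation, but your inhibitor deals with that. Any such accounting also depends on whether material is removed before measurement, since a selected remainder can give a false picture. In brain imaging, head motion averaged after corrupted frames are deleted leaves out the worst movements.

Cut receptor in detergent invites a similar error, because it can release a heavily labeled fragment that is missed when only a gradient peak is collected. But a released piece is lost only if something separates it from the rest. You load the entire reaction, so attached and detached pieces enter the same well.

Expect the competable signals to sum to roughly the undigested value, within measurement error. Subtract the competitor lane, identify the bands, and divide each by the lane's total competable signal to get its share.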